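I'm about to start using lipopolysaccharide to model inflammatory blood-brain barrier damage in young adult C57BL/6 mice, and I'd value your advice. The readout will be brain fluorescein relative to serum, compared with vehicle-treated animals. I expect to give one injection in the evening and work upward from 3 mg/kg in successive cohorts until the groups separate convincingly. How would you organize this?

Working upward may cost you mice without ever delivering a model. A single evening dose can leave too little leak at 3 mg/kg yet cause deaths by 5 mg/kg. Two doses of 2 mg/kg on back-to-back evenings do produce leak and seem rarely to be fatal. Findings aren't uniform across labs, so spend your first small cohort comparing schedules, with approved humane endpoints in place.

Give one group 3 mg/kg once. Give another 2 mg/kg twice, 24 hours apart, calculating both doses from starting weight. Match each with vehicle controls, and make every injection intraperitoneal, under red light, an hour after the lights go out.

One day after the last injection, count survivors and inject 100 µL of 100 mg/mL sodium fluorescein under the skin. Anesthetize 45 minutes later, collect serum and perfuse. Divide fluorescein per gram of brain by fluorescein per microliter of serum.

If both schedules disappoint, check your lighting, LPS potency and assay first. Stay with one injection if it gives clear leak that the mice survive. If that happens only with two, make two evenings your standard.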